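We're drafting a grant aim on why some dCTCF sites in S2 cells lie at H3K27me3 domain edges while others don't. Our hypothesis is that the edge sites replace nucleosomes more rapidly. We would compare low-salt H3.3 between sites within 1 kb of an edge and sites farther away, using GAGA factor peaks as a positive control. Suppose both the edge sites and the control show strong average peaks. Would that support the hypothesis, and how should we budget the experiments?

Budget first for metabolic labeling of new histones in S2 cells, because those peaks would show only H3.3 enrichment. Your control would be falsely reassuring. H3.3 and labeling do rise together at GAGA factor sites, but at dCTCF-bound edges, and several other kinds of edge, average low-salt H3.3 peaks where labeling dips. The mismatch is absent at dCTCF sites more than 1 kb from an edge, so H3.3 does not relate to labeling in the same way in your two groups.

Run CATCH-IT and map nucleosome density alongside the H3.3 experiment. Keep edge dCTCF, distant dCTCF and GAGA factor sites separate. Orient the edges by their active side, and average each signal over sites and flanks. In any group where H3.3 climbs without labeling, drop H3.3 as evidence of replacement.

Don't simply reverse the hypothesis when the dip appears. Nucleosomes are depleted there, which could account for weaker labeling, so slower replacement per nucleosome isn't established.

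Rewrite the aim around comparing labeling and density between the groups, with a dip as the expected result at the edges.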